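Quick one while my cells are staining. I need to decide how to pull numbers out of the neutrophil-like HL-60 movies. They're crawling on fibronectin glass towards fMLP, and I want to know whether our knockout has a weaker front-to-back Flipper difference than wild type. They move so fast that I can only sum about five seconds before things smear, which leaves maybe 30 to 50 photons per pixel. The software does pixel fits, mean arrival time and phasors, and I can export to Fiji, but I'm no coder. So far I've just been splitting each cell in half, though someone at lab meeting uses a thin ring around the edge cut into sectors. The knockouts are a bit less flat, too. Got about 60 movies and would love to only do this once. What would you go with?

I'd use front and rear sectors of a band set in from the edge, with mean arrival time as the readout. Near glass, the outer 1 to 2 µm reads high even at retracting edges, probably because it includes unattached membrane, which has a longer lifetime than adhered membrane. A thin edge ring could therefore make your rounder knockouts look different through shape alone. So could halves, which also include internal dye. Skip pixel fits, as 30 to 50 photons is too few.

Export intensity and mean arrival time as numerical 32-bit stacks in five-second bins. In Fiji, threshold the intensity, erode copies by 2 and 4 µm, and subtract them to make the band. Take the front and rear quarters along the direction of travel. For each, sum intensity times arrival time and divide by summed intensity, which pools the photons. Aim for a few thousand per sector.

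Calculate front minus rear in each frame, then average per cell. That gains precision without smearing. Compare genotypes with experimental day as the replicate.

The band reduces the shape problem but doesn't remove it, so keep the focus on the bottom membrane today and check whether the difference holds among cells of similar spread area. Grab a few z-stacks too. The rim width may differ in HL-60s, so arrest actin in both genotypes (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632) and start the band where the edge-to-centre profiles flatten. If background is appreciable, pooled fits with a background term are better, since it biases arrival times in dim regions.

Settle the settings on three movies per genotype, checking that the band fits at the narrow rear, then use Fiji's macro recorder to batch the masks, asking your ring colleague for their sector script. Save the masks so any reanalysis is quick.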